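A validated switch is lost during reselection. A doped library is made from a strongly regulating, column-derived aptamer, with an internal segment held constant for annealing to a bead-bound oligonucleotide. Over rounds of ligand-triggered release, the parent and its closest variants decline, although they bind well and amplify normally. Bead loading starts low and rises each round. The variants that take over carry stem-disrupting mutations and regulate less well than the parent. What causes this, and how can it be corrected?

Most likely, you are selecting for annealing to the beads. The parent's stable fold hides the docking segment, so it loads poorly and is discarded before it meets the ligand. Stem mutations expose that segment, which explains the rising loading, but they also weaken the structure needed for regulation. A less likely contributor is that the parent loads but releases too slowly.

To distinguish these, run the parent and one winning variant separately through a round, measuring RNA in the flowthrough, washes, ligand eluate and beads, alongside a buffer-only elution. Parent in the flowthrough or early washes means poor capture, while parent left on the beads means poor release.

I would correct it in this order:

1. Anneal before folding. Mix the RNA with a two- to fivefold excess of capture oligo in buffer containing monovalent salt but no magnesium, heat to 70 to 80 °C for three minutes, and cool slowly. Then bind to beads with enough capacity for all the oligo and add magnesium.
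2. If loading stays poor, lengthen the pairing by two to four bases or move the docking site to a more accessible region. Recheck release, because a duplex that is too stable, or uncoupled from binding, will not respond to ligand.
3. If release is the problem, extend the ligand incubation or shorten the duplex.
4. Restart from the original doped library once the parent loads and releases well, since later pools have already lost the variants you want. Track the parent's frequency and stop after two or three rounds to screen in cells.

If no design both captures and releases the parent, return to column selection with free-ligand elution, or sort the doped library directly in a reporter strain, alternating with and without ligand. Direct sorting is probably the best route if your only goal is stronger regulation, because even a well-balanced release selection does not measure that.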